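An assay that needs something beyond the activity of interest will overlook cases that lack the extra ingredient. Two examples turned up in today's reading.

Drug binding in cells is often judged by a change in the target's heat stability. The inhibitor GSK′872 binds purified RIPK3, a kinase, but produces no detectable shift in cells, for reasons unknown.

Similarly, cells that survive a toxin driven from a gene's locus get labeled as not expressing it. Yet the retinal neurons that set a mouse's clock survive this test for Brn3b while containing its transcript, and they shrink without the gene. They probably make too little toxin to die.

I see no common mechanism, but both tests demand a further response that real activity needn't deliver.

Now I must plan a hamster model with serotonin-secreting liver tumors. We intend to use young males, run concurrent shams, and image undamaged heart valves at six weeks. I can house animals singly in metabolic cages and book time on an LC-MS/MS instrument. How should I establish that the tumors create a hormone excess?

Borrowing the clinic's marker, urinary 5-HIAA, would make me depend on a further response as well. Serotonin excess is my binding or expression, and conversion to 5-HIAA is my heat shift or cell death. In mice, that marker can stay near baseline while right heart valves remodel, perhaps because serotonin is glucuronidated. If hamsters behave similarly, I'd write off functioning tumors. But even the mouse reports conflict, so I can only suspect it.

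I'll pilot both analytes, with serotonin itself as the provisional primary. I'll collect 24-hour urine, freeze it promptly, and quantify unconjugated serotonin against a deuterated standard, establishing the quantification limit in sham urine. I'll adopt ln(serotonin/creatinine) if it distinguishes the groups and tracks right valve volume.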